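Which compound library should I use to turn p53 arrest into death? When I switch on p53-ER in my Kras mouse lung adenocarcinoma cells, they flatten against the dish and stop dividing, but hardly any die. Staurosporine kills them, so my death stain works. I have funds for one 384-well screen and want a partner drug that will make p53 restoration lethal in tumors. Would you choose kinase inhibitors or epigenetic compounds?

**Best answer:** Before buying either, find out whether p53 already kills these cells in 3D. Plastic can hide apoptosis that occurs in Matrigel and in the animal, so your screen might solve a problem created by the dish. Staurosporine doesn't tell you whether your culture permits death through p53.

Set several lines in cold Matrigel and medium at 3:2, with monolayers beside them. After two days, begin daily 100 nM 4-hydroxytamoxifen or vehicle, including cells that lack p53-ER. Three days later, add calcein AM and ethidium homodimer directly to the gels, because extraction can lose dead cells. Count dead / (live + dead) at several depths, and stain spare gels for cleaved caspase-3.

If both rise over vehicle, and the death isn't just in big colony cores, p53 alone causes apoptosis. You would then want compounds that increase that killing, measured in 3D. If neither format shows death, your original premise is stronger.

Not every lab sees this difference, and the evidence for it is narrow, so let your own comparison decide.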